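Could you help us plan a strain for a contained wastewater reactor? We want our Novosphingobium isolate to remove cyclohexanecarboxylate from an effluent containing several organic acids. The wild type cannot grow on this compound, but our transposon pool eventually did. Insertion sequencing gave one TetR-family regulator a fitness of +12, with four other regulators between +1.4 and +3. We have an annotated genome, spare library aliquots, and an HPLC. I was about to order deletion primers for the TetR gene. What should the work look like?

Reporting that gene as the solution would mistake enrichment for good growth. Fitness is roughly log2(final/initial abundance), with the typical gene set to zero. Your typical mutant cannot grow, so a very poor grower could score +12. Another repressor may still restrict part of the pathway, and a library with one disruption per cell never tests the pair. I would proceed as follows.

1. Repeat the screen with related acids, including some the parent uses well and some it uses poorly, plus an ordinary control carbon source.

2. List every regulator with target fitness above 1 and t above 4. Your four smaller hits all count if they pass.

3. Prioritize those that score strongly on a related acid but not on the control.

4. Examine adjacent operons and the known targets of homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. Seek a partner whose targets complement the TetR protein's, such as activation paired with oxidation.

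5. Map the enzymes using acids the parent grows on, because one dominant mutant can mute other scores on the target.

6. Make three in-frame deletion strains in the first round: the TetR gene, the best partner, and both. This matters most. The partner deletion may do nothing alone, so waiting for successful singles could make you abandon the useful combination. Defer unsupported hits.

7. Compare all three with the wild type in replicated curves on every acid. Judge lag, rate, and final density, and watch for worse growth on related compounds.

8. Follow each effluent compound's depletion by HPLC. Keep the sole-carbon tests, since one component may induce the enzymes for another.

This can release a repressed native pathway but cannot provide missing enzymes. The supporting evidence is narrow and the mechanism unconfirmed, so use a single deletion if it performs as well in your tests.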